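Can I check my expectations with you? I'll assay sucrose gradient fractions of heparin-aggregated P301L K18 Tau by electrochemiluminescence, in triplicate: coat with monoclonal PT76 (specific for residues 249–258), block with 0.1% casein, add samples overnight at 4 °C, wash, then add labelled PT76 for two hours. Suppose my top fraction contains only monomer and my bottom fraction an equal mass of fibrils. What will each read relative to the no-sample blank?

Using the same monoclonal for capture and detection means a particle needs at least two accessible copies of the epitope to give signal. K18 contains residues 249–258 once. A monomer will be captured, but its only site is then occupied, leaving nothing for labelled PT76. A fibril carries hundreds to thousands of copies, most of which remain free after capture.

Could unaggregated K18 still register? Its four repeats are related, but the corresponding stretches differ at several positions. An antibody specific for 249–258 would have to bind one of them tightly enough to survive washing, right beside the capture antibody, which is unlikely. Monomers could also acquire a second site by associating overnight, including through disulfides. However, dilute, seed-free K18 at 4 °C should assemble very little, and casein limits direct sticking to the plate. I would expect these routes to add at most a small signal compared with fibrils.

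The opposite concern is that aggregation hides the epitope. Residues 249–258 lie near the start of K18, in the first repeat, whereas the ordered core of heparin-induced fibrils is formed mainly by the second and third repeats. Some copies may be obstructed, but nearly all would have to be hidden to silence such a multivalent particle.

Your top fraction should therefore read at or very near the no-sample blank, with a signal-to-blank ratio of about one, and your bottom fraction should read well above it despite containing the same mass of Tau. The exact increase depends on loading, fibril length and epitope access, so it can't be predicted from mass alone. A blank-level top fraction means that it contains no detectable multimers, even though plenty of Tau is present.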